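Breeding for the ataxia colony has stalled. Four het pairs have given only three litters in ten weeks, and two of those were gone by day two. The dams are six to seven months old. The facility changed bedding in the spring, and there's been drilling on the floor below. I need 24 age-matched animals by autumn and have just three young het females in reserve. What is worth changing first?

Change the breeders first: set up your three young females now, in the quietest room you can get. Dams of six to seven months are slowing down, and drilling could well explain the lost litters, so tackle both together. Use proven males, ideally young ones with no ataxic signs.

Give each cage about 8 to 10 g of nesting material, a shelter and breeder chow, and leave it unchanged from a few days before birth until about five days after. Bedding is a less likely cause, but ask for the old type if that's easy. Move the old pairs too, as any pups are a bonus.

Check plugs and weigh the females weekly. No plugs within a week or so means swapping the male, while plugs without weight gain suggest a fertility problem. If pups are born but lack milk spots, foster them promptly to a dam with a litter of similar age.

The numbers are tight. Three females might give 18 to 20 pups a round, only four or five of them homozygous. If you need 12 homozygotes and 12 wild types, that's about 48 pups, or eight to ten females mated together. Ask now about obtaining more hets or IVF expansion, or plan on staggered cohorts tested at the same age with littermate controls.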